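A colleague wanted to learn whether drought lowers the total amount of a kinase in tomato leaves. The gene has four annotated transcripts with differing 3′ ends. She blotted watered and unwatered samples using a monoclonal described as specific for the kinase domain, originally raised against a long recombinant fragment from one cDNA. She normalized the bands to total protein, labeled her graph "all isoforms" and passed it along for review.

The normalization is reasonable, but the words "all isoforms" rest on the antibody's description. If the recombinant fragment extended into alternatively spliced sequence, the antibody may bind only some forms. A change in splicing under drought could then look like a change in total kinase.

She should obtain the fragment's exact boundaries and compare all of it with the translations of the four transcripts. Transcripts differing only in untranslated sequence count as one protein. If every protein contains the complete fragment, her label can stand. Any protein with only a portion remains uncertain, although it should not be written off, because different tails can begin with the same residues.

For uncertain cases, she should express each protein with a tag, include an empty-vector sample, and detect the tag and the kinase on one membrane using antibodies from different species and separate fluorescent channels. A doubly labeled band establishes recognition. A band seen only through its tag identifies a form that her graph omits.

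She should then relabel the graph with the proteins actually detected, or repeat the measurement with an antibody raised entirely against shared sequence.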